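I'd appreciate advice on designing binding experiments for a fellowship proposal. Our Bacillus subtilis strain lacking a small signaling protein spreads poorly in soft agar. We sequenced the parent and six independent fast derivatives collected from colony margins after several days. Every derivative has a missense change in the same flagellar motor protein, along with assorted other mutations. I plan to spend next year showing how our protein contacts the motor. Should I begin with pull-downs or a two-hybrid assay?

Begin by checking that the motor is the right target, since both assays depend on that. A moving margin favors anything that spreads faster. Your derivatives may each combine a generally useful motor change with a suppressor hidden among those assorted mutations.

First, take several independent wild-type colonies through identical plates, timing and purification. Sequence their margin isolates and their starting stock, and subtract the starting variants. If the motor gene is hit there too, it probably reflects adaptation to soft agar and gives little reason to predict binding. If it is not, sequence that gene in more selected isolates, because a few can miss it.

Next, map the changes found only in your deletion background onto operons and pathways, including large deletions. Different genes in one pathway could redirect your proposal.

Finally, build a motor allele and a pathway candidate into the unselected mutant, singly and combined, and put the motor allele into wild type. Measure spreading before new variants emerge. The frequency of this complication is unknown, and motor changes might still contribute, so let those strains decide which proteins you test for binding.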